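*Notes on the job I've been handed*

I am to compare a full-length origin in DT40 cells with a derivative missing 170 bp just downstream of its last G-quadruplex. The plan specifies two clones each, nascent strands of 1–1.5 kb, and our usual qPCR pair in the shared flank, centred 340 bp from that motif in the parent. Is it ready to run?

The observation window is fixed to one thing, while my target is fixed to another. When those move relative to each other, a different view gets mistaken for a different state. In growing minipigs, skull remodelling can hide labelled brain sites beneath the edge of an opening, mimicking failed expression.

My window is the amplicon, which ends up only 170 bp from the motif. I'd have expected long strands to make that irrelevant, but such a move can roughly double the signal. I could credit the deletion with strengthening the origin.

So it isn't ready. I'll give the derivative a pair centred 170 bp further downstream, restoring 340 bp to within 20 bp. I'll calibrate each pair on its line's genomic DNA and normalise to an endogenous origin.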